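Growing Arabidopsis on agar plates is meant to expose root defects. Seedlings mildly deficient in the hormone auxin can nevertheless look almost normal on horizontal plates in constant light. Stand the plates upright, give three dark days and four light ones, and roots wander and their tips degenerate. Nobody knows why.

A flight test can be equally uninformative. Dormant darkling beetles may ignore being thrown into the air, yet fly from a wet tile ringed by water, probably because they now have reason to leave. Each trait appears only under particular circumstances.

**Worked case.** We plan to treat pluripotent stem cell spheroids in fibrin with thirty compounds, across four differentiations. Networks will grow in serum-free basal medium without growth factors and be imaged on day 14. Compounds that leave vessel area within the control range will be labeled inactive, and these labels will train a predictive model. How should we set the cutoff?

The label "inactive" generalizes from one undemanding condition, and no cutoff can recover an effect that the condition never elicits. Basal medium is the horizontal plate or the toss, and added growth factors are the missing circumstance. The model could learn that potent compounds do nothing.

Specifically, VEGF and FGF2 encourage outward sprouting instead of assembly within spheroids, while final networks measure much the same. DAPT leaves normal area without them and no vessels with them. Here, though, neither condition is always better, since BMP inhibition shows more in basal medium.

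Run every compound in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2, on the same plate. Derive a separate cutoff from each medium's vehicle variability, score shape as well as area, and reserve "inactive" for compounds negative in both.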